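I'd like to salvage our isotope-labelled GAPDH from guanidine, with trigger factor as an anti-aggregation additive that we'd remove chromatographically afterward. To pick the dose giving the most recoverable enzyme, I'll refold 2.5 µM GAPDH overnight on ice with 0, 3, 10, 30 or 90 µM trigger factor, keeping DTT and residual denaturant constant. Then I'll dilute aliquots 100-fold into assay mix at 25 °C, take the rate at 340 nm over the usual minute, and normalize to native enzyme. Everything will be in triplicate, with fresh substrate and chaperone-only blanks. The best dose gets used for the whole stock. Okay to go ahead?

Trigger factor prevents aggregation by binding partly folded chains, and a chain that stays bound cannot finish folding and assemble into an active GAPDH tetramer. At 30 or 90 µM you have a 12- or 36-fold excess, so a released chain has a good chance of being recaptured. Ice slows folding and assembly further. Even after a night, the high-dose tubes could therefore hold much of their GAPDH in a soluble, inactive form that is still able to fold.

That matters for what the assay sees. Diluting 100-fold and warming to 25 °C favours release, but folding and assembly generally take many minutes to hours. A one-minute rate will mostly count enzyme that was already active in the tube, whereas you want to know how much will be active once the chaperone is gone. You could get a convincing peak at a low or middle dose, with an apparent decline above it, even if the higher doses had preserved more of your labelled protein.

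The controls deal well with other problems. Constant DTT and denaturant remove those as explanations for differences between doses, fresh substrate protects the rate measurement, and chaperone-only blanks catch contaminating activity. None of them distinguishes GAPDH that is lost from GAPDH that is merely being held, and triplicates would reproduce the same bias.

Simply reading the cuvette for longer is an awkward remedy, because the reaction uses up substrate and approaches equilibrium, and 25 nM GAPDH may reassemble poorly. It is more informative to rehearse the recovery you actually intend. That also captures the risk that bound GAPDH leaves with the trigger factor on the column, which could count against the highest dose.

So keep the dose series, but change the endpoint before committing the stock. After the night on ice, warm the small-scale samples to 25 °C, put them through your removal step, and assay aliquots over several hours until activity levels off. Use the lowest dose whose total recovered activity at that plateau matches the best.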